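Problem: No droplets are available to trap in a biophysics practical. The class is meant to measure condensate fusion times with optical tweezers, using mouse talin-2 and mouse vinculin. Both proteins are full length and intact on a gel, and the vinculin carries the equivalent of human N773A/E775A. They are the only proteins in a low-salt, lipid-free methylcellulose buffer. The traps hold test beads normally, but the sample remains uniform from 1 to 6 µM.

The vinculin has mutations in its head but none in its tail. One of its two closing contacts therefore survives, and nothing else present can open talin. Keep the protein full length and add the equivalents of human K944Q, R945Q and K1061Q, confirming the positions by alignment. Do not swap in D1, which binds talin without condensing it, or reach first for more methylcellulose. This remedy is established for human vinculin, so before the class, test both mouse variants side by side and look for fusing spheres after one hour at room temperature.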